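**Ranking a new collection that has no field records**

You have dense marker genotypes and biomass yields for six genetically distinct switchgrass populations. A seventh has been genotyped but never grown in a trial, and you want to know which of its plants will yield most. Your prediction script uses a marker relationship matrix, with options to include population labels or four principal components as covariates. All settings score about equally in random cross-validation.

**Likely trouble.** Random folds keep every population in training, so they hide damage that appears only in a new one. A fixed population factor usually costs several hundredths in within-population correlation, probably because it discards informative differences between populations. Fixed principal components (PCs) are often harmless, but their unshrunk slopes can extrapolate badly, and they occasionally cost several tenths.

**Remedy.**

1. Turn both options off.
2. Adjust yields for trials and blocks, preserving genetic differences among populations.
3. Fit the genomic BLUP model y = μ + u + e, with Var(u) = Gσ² and the relationship matrix G covering all seven populations. Rank the new plants on predicted u.

**Verification.** Findings differ among laboratories, so test this on your material. Omit each measured population in turn, and correlate predictions with yields inside it under each setting. Compare both average and worst losses, and restore a covariate only if it helps consistently.

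**Remaining risk.** Subtract the leading PCs' contribution from G. If the seventh population retains few links to the others, treat its ranking cautiously.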